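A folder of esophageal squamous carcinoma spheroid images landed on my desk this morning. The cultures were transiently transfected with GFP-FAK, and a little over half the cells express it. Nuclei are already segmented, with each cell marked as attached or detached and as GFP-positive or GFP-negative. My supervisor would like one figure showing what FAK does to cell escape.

My figure needs something this folder lacks: separate, equally sized spheroids transfected just as efficiently with GFP alone. Escape might occur chiefly among the expressers' negative neighbors, so plotting positives against negatives could turn an increase into an apparent decrease.

I will run both conditions together and plot the percentage detached with FAK minus the percentage with GFP alone, per transfection. All cells come first, followed by negatives versus negatives and positives versus positives.

Neighbor involvement remains tentative because negatives may have lost the transgene. Scoring prelabeled, never-transfected cells seeded into both conditions would check that.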